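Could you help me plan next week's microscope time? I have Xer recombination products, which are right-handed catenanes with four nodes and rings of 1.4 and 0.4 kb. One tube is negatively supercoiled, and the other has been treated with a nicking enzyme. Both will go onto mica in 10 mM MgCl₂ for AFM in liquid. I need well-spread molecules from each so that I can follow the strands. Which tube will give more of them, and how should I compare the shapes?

Budget extra scans for the nicked tube, because the supercoiled one will probably give more open molecules.

The familiar compactness of supercoiled DNA depends on plectonemes, and small circles lose most of those when they settle onto mica in magnesium. Your right-handed link also pushes the big ring toward positive writhe. A nicked ring can yield, forming a loop that the small ring gathers into a cluster. An underwound ring resists and tends to stay spread out.

1. Spend the first session on an unlinked plasmid, nicked and supercoiled, in your buffer. At native supercoiling, expect roughly four crossings per kilobase before deposition. If only a small share remain, keep the schedule above.
2. Classify every catenane by its number of crossing regions and the branches leaving each. Allow open, clustered, taut, bow-tie and unclassified forms.
3. Select traceable molecules only afterward, or you will undercount clusters.

This expectation rests on a single ring geometry with magnesium, so check a few fields from each tube early. Reconsider it if you switch to nickel, which retains more writhe.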